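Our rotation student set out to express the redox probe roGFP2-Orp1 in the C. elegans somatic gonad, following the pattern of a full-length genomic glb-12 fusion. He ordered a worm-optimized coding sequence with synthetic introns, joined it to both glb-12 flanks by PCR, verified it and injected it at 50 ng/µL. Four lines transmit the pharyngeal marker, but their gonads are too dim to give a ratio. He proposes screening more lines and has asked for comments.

More lines from this mix are unlikely to help, because they will all lack the same thing. Swapping in the probe removed the native glb-12 introns, and those flanks drive the somatic gonad only when the introns are present too. The synthetic ones can raise expression generally but cannot stand in for tissue-specific elements. Sequencing merely confirmed that he built what he designed.

He should reinject the existing cassette with the introns as separate DNA. Three short PCRs on genomic template will cover intron 1, introns 2 and 3 as a pair, and intron 4. After cleanup, each product is added at 2–6 ng/µL to the probe cassette at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Any carrier should be reduced by the amount added.

Support for this remedy is qualitative, so his four current lines are useful controls. He should view at least ten animals from several new lines next to those and the genomic fusion, scoring the somatic gonad itself. Since arrays are mosaic, ratios should come only from animals that clearly express there.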